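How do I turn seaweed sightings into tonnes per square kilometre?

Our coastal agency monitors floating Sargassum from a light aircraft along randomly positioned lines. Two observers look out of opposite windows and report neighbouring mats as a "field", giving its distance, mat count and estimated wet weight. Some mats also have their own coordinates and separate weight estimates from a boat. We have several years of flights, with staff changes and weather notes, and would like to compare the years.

Best answer: Records like yours come from people deciding where one field ends and the next begins. When you fly over a field, each observer may report their own half. Seen far off, the same field gets one entry. Entries therefore become scarcer and heavier with distance, exactly as if small fields were being overlooked. Standard distance sampling then restores weed that was never lost, even with weight as a covariate. The inflation is the weight-averaged value of 1/p, where p is fitted detection probability.

1. Start with the check that matters most. In equal-width distance bands, plot field count, mats per field, total mats and total weight, both pooled and yearly. Use mat coordinates where available. Trust the two totals, which regrouping preserves.

2. If fields get fewer and bigger while totals stay level, treat the level range as a strip. If totals sink too, narrow it or fit a detection function, preferably to single mats with their weight as a covariate. Bootstrap flight lines to see whether noise or a few giant fields could mask a decline.

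3. Compute strip density as D = ΣB/(2wL), with ΣB the tonnes inside, w the half-width and L the length searched, both in kilometres. Keeping whole fields that overlap the edge suits a consistent index but overstates absolute density. Bootstrap lines for intervals and confirm that smaller widths agree.

4. Standardize before comparing years. Calibrate observers against boat estimates of the same mats and each other's counts within flights. Fit log-link models for weight per field (gamma) and field counts (Tweedie, offset by log effort and log observer efficiency). Try temperature, wind, haze, swell and cloud, select by AIC and inspect simulated residuals. Give sparse strata random space-time interactions. Multiply both predictions at shared conditions and sum with area weights, carrying through both uncertainties.

Level totals cannot show that you saw everything. Call the result a relative index unless you know how much weed is at the surface and how likely it is to be spotted.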